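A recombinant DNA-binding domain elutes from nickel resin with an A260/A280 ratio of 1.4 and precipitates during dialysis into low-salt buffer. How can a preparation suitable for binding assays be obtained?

Your protein is carrying bacterial nucleic acid, since clean protein reads near 0.6, and the complexes probably aggregate as salt falls. Strip it before dialysis.

1. Lyse with Benzonase and 2 mM MgCl2 in about 150 mM NaCl, then raise NaCl to 1 M before clarifying.
2. Wash the nickel resin with 20 column volumes containing 1 M NaCl, and elute in 500 mM.
3. Dilute to about 250 mM immediately before loading heparin, then run a gradient to 1.5 M. Pool fractions with ratios below 0.7.
4. Gel filter in 300 mM NaCl, 10% glycerol and 1 mM DTT, at least one pH unit from the pI.

If nucleic acid persists, precipitate it from the high-salt lysate with 0.1% polyethyleneimine. If clean protein still precipitates, store it in high salt and dilute directly into assays containing 0.1 mg/mL BSA.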